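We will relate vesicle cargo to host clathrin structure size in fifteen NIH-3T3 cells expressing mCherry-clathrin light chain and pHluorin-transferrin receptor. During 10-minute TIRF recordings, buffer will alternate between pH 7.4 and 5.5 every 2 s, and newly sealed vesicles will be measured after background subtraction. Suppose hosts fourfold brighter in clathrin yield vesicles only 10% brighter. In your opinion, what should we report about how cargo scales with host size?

I follow the receptor from a clathrin structure into a bud. Whatever stays on the surface is quenched at pH 5.5, so only the sealed portion counts, and a large host can leave most of its cargo behind.

Could the acid itself resize the buds? Visible vesicles seal at pH 7.4, and two-second pulses should barely acidify the buffered cytosol where the coat assembles. All hosts also experience the same pulses. To conceal proportional scaling, acid would have to cut cargo about 3.6-fold specifically at large hosts, which seems implausible.

After sealing, signal can be lost as the vesicle acidifies or leaves the evanescent field. Measurement within seconds limits both, and that same selective loss would require vesicles from large hosts to sit roughly 130 nm deeper, assuming a 100 nm decay length. Modest compression is possible, but that much is unlikely.

I would report that transferrin receptor cargo per vesicle is nearly independent of host size, as measured by clathrin brightness. A fourfold brighter host yields only 10% more signal, a scaling exponent of about 0.07. This fits large structures budding off portions of fairly constant size, although the measurement is of receptor content and does not give vesicle diameter.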